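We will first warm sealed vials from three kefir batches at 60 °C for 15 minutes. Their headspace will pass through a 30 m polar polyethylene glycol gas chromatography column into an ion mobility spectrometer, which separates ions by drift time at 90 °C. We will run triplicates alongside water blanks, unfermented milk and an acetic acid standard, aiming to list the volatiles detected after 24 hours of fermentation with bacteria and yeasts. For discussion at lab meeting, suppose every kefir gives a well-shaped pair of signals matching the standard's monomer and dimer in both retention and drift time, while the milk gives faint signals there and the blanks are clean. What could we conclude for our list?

Acetic acid is an ordinary product of kefir organisms, so the assignment is plausible, and my first question is whether another compound could imitate it. A polyethylene glycol column retains acids strongly, putting acetic acid well after abundant volatiles such as ethanol and ethyl acetate. An impostor would have to share its retention time and also produce ions matching both drift times. With well-shaped peaks and an authentic standard on the same instrument, that seems very unlikely.

The two signals do not imply two substances. As concentration in the ionisation region rises, a protonated molecule picks up a second neutral molecule to form a dimer, so the pair belongs under one entry. This behaviour, along with competition for limited charge, makes intensity nonlinear. That would matter for concentrations or fold changes, but the aim here is only a list.

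Could warming create the acid? Fifteen minutes at 60 °C is too mild for substantial sugar breakdown, and the milk undergoes the same treatment. Kefir is more acidic and may contain acetate esters, but their chemical hydrolysis is slow at around pH 4.5. The acidity does favour release into the headspace: with a pKa of 4.76, roughly two thirds is in the volatile neutral form, against about one percent in milk. Some of the contrast with milk could therefore reflect pH, yet the acid must still be present to be released.

Acids can also linger in transfer lines, but general carryover or background should show in the water blanks, which are clean. Faint milk signals are unsurprising because milk naturally contains a little acetate, and they take nothing away from detection in the kefir.

On those results I would confidently list acetic acid as detected in the headspace of all three batches after 24 hours, identified against the standard as monomer and dimer. The run can proceed as designed.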